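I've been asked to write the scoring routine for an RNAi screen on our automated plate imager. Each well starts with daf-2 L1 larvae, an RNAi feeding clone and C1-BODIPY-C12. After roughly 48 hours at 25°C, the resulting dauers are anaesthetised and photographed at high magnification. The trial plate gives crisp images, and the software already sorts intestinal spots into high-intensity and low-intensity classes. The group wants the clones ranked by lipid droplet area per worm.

The plates are read just as the worms have become dauers, and that decides which class I should score. With late non-dauer larvae I would reject the high-intensity spots as gut granules. In daf-2 dauers this young, I expect them to be largely lipid droplets. Rejecting them would rank the whole library on leftover signal.

Before committing the code, I need a calibration plate with daf-2 in some wells and granule-deficient daf-2; glo-4 in others. Both get empty-vector bacteria, the same dye from L1, the same incubation and the same exposure. If the high-intensity class survives the loss of granules, I'll include it in droplet area. If that class empties, it probably represented granules, and the screen needs a fixed-stain readout. This comparison can justify saying "mostly droplets", but I won't turn it into a percentage.

I must also flag wells where RNAi delays or prevents dauer formation, because bright spots in those worms may well be granules. Finally, I'll stagger plate setup so that every plate is read at the same age, and confirm hits with Oil Red O.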